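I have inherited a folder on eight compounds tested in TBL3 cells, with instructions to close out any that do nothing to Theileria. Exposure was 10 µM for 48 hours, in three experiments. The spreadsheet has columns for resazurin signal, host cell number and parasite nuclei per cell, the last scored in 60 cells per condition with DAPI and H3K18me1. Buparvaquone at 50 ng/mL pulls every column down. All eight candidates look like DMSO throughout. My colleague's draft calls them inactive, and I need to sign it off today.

What would make me refuse? I would object if the verdict rested on healthy host cells alone. A transformed leukocyte can go on dividing for days with its parasite load cut about as far as buparvaquone would cut it, so flat resazurin values would leave the question open. But this sheet includes parasite nuclei per cell for every candidate. The parasite was measured, and in a way that would register a smaller schizont. I can treat this as an ordinary negative result and do the usual checks.

First, I will match the rows to the plate map and make sure each treatment is paired with DMSO from the same experiment. Sixty cells per condition across three experiments is adequate sampling for this screen.

Second, I will work out 1 − (treated nuclei per cell / DMSO nuclei per cell) for each experiment. I will summarize across the three experiments, since cells sharing a well are not independent replicates.

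Third, I will set the hit threshold at three standard deviations of the DMSO controls on that scale. Buparvaquone should clear it comfortably, showing that the counting could detect a real loss. Candidates that stay inside the control range are negatives, which is where all eight appear to sit.

Fourth, I will express host number and resazurin relative to DMSO and report them separately. They support the additional statement that the leukocytes were unaffected.

Finally, I will attach the conditions to the conclusion: "Inactive at 10 µM over 48 hours in TBL3 cells, with no detectable reduction in parasite load or host growth." That makes no promise about longer exposures or higher doses, and nobody has asked for one.

I see no reason to order more staining or repeat the screen. Once the arithmetic agrees with the columns, I will sign my colleague's draft and close out all eight.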